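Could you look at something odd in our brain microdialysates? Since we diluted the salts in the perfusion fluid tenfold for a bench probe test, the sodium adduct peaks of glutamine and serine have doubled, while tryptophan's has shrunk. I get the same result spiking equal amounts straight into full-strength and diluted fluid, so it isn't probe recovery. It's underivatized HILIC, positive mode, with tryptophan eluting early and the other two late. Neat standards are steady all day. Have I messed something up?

Probably not. This looks like a normal salt effect, and your spiking test and steady standards already rule out the probe and instrument drift. A sodium adduct needs sodium to form, but too much salt suppresses ionization altogether, so dilution can move it either way.

Glutamine and serine probably elute in the broad salt band or its tail, where suppression limits their signal more than sodium supply does. Tenfold dilution relieves suppression there while leaving ample sodium, so their adducts can grow even as they become a smaller share of the signal. Tryptophan probably elutes ahead of that band and, being less polar, may resist suppression better, so dilution mainly leaves less sodium to form its adduct. This mechanism is plausible but unproven, so confirm it on your system. A less likely contributor is that salt changes retention or peak shape, and with it the integrated areas.

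I would check in this order, starting with your existing files:

1. Overlay the peaks from both fluids. If they shift, broaden or split, inject less and bring the samples to at least 75% acetonitrile.
2. Extract the protonated ions at m/z 147.076 for glutamine, 106.050 for serine and 205.097 for tryptophan. Relief of suppression should raise the first two, probably by more than their adducts, while tryptophan holds steady or rises slightly.
3. Locate the salt using sodium formate clusters at m/z 90.977 and 158.964 if your buffer is formate, or sodium acetate at 104.992 for acetate. Glutamine and serine eluting within or just after that band supports this explanation.
4. If it is still unclear, infuse the three analytes after the column while injecting each blank fluid. Expect a late dip in the protonated signals that shrinks with dilution.

For quantification, use the protonated ions, add a labelled internal standard for each analyte, and calibrate in the same fluid as the samples. If suppression costs too much sensitivity, flatten the gradient to separate the analytes from the salt, or fall back on benzoyl chloride derivatization with reversed phase.

Return to full-strength fluid for animal work, because hypotonic perfusate disturbs the tissue. You can get the same benefit by diluting after collection, if sensitivity allows.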